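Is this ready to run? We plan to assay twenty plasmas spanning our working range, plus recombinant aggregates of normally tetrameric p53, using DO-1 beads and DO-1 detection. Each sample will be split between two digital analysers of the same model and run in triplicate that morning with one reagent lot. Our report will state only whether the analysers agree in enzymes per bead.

Using one antibody twice on a protein with identical subunits does invite a pause, because normal assemblies can complete the sandwich just as aggregates do. Native dimers and tetramers are probably why healthy plasma reads high with this pair, and why detecting unfolded p53 with PAb240 is better for distinguishing patients.

To mislead you, though, that signal has to be interpreted as an amount of aggregate or a sign of disease. You are asking whether two machines give the same number for the same material. Tetramers may well contribute, but they will be equally present in both halves of each sample and cannot create a disagreement between instruments.

Go ahead with DO-1 on both sides. Average the triplicates, plot each paired difference against its mean, and judge agreement by your usual tolerance.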